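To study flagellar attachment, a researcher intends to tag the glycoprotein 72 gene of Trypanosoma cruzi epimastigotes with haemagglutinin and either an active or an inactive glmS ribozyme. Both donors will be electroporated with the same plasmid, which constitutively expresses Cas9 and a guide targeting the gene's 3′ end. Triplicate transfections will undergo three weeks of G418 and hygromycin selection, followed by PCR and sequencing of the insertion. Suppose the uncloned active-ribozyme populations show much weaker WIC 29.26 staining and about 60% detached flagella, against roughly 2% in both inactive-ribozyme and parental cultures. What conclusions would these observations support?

The glmS ribozyme, placed in a transcript's 3′ untranslated region, cleaves that RNA in the presence of glucosamine-6-phosphate, leading to its degradation and less protein. The inactive version provides the same tag and insertion without cleavage. WIC 29.26 recognises a carbohydrate epitope on glycoprotein 72, so weaker staining is the expected sign of depletion.

Constitutive Cas9 could cut elsewhere, but to explain these results the damage would have to occur selectively in the active-ribozyme cultures. Both lines carry the same Cas9 and guide and undergo the same selection, yet the inactive line has the parental rate of about 2% detachment. Triplicate, uncloned populations also make a chance mutation in one founder an implausible explanation. Off-target cutting therefore does not account for a roughly thirtyfold difference.

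With the insertions confirmed, the observations support the conclusion that the active ribozyme lowers glycoprotein 72 expression, and that normal amounts of this protein are needed to keep the flagellum attached to the cell body. The normal inactive line shows that tagging, editing and selection do not themselves cause detachment. Since no glucosamine was added, the results also imply that the parasite's own glucosamine-6-phosphate is sufficient to activate the ribozyme. The roughly 40% of cells with attached flagella probably retain enough protein, as would be expected from variable knockdown in an uncloned population.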